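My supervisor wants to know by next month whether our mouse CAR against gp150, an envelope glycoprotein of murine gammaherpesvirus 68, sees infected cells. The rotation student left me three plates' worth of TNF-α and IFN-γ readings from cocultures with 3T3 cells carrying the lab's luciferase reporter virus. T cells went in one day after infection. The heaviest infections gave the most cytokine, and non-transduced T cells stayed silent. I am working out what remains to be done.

These readings came from wells in which infected cells were shedding virus the whole time. A heavier infection means more gp150 on cells, but also more gp150 on particles, and either might cluster the CAR. Non-transduced cells would ignore both. Extra washing wouldn't help me, since shedding continues afterwards.

So my priority is to learn whether particles suffice, which I can't infer from other viruses. I'll leave out the 3T3 cells and mix 50,000 T cells with purified virus at zero and 0.5–8 infectious units per cell, harvesting after 24 hours. I need gp150 CAR, irrelevant CAR and non-transduced groups, each with an anti-CD3/CD28 well. A virus response restricted to the first group means virion recognition.

To relate that to the cocultures, I'll count supernatant genomes by qPCR at all infection doses and, if time allows, match those counts in target-free wells. Equal cytokine would make virions a possible explanation for the signal. The difference wouldn't give me the cellular share, because I can't assume additivity.

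Was one day long enough for antigen to reach the surface? A staining time course without permeabilisation will settle the timing. On the best day, I'll coculture for six hours and calculate released luciferase relative to infected wells with no T cells. A ratio exceeding the non-transduced one indicates fresh lysis. An uninfected gp150 transfectant will tell me separately whether membrane antigen activates the CAR.

Two checks remain. Cytokines can curb a virus without killing its host cell, so I'll treat other infected cultures with cell-free coculture medium, with and without anti-IFN-γ and anti-TNF-α. Infection may also dampen T cells, so I'll titrate it on targets bearing an unrelated antigen and use the matching CAR. Whether virions hide such dampening is only conjecture.

I'll answer yes if surface staining and specific lysis agree. Today I can only say that the CAR responds to cells, virions or both.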